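The active parts of a biological mixture differ in how much heat they can bear, so routine heating can remove some while the material looks unaltered.

Food scientists meet this when they digest the milk protein lactoferrin to find antibacterial fragments. Heating to halt the digestion can sharply reduce potency, possibly by unfolding or aggregating some components. Replicates can agree closely, because all have suffered alike.

Cell biologists meet it in heat-inactivated serum. The serum supports growth, but yields less of the complex between the signal protein Wnt3a and its carrier afamin, probably because the carrier is harmed. Both losses are built in before measurement starts.

Exercise

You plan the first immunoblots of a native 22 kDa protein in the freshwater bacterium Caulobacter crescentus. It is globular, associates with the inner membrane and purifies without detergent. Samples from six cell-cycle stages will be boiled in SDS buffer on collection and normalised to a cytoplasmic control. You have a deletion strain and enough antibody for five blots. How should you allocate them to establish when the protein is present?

Solution

Notice that every replicate shares one heat treatment. Repetition reduces scatter, but faithfully reproduces any selective loss. The target stands where the antibacterial fragments and afamin stood, and the cytoplasmic control may belong to the unharmed bulk. Stages with little protein could be scored as having none, five times over.

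This is a possibility to test. Boiling can delete the band of ComFC, a similarly small, globular, membrane-associated protein purified without detergent, although the mechanism is unproven and other proteins may differ.

Spend the first blot on sample preparation, before collecting the series. Sonicate wild-type and deletion cells on ice with protease inhibitors, and add reducing Laemmli buffer. Run equal aliquots after either 10–15 minutes at room temperature or five minutes at 95 °C. Select the treatment with the stronger band absent from the deletion, retaining boiling if they tie. Then use that treatment for three independent time courses, one per blot, and hold the fifth blot in reserve.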